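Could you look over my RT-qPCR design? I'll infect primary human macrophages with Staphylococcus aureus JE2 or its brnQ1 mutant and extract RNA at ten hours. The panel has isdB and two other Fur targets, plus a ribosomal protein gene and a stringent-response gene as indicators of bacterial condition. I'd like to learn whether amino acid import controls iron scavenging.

Add an unrelated inducible reporter to both strains, confirm it in broth, and induce it inside macrophages at one and ten hours in separate wells. Compare responding fractions, with vehicle controls at each time.

This mutant becomes broadly incapable of induction in these cells while your two indicators stay normal. Whether measured by qPCR or sequencing, that can masquerade as an iron-specific effect.

Pursue specific control only if both strains respond at ten hours. If both respond early and only wild type responds late, interpret your low Fur targets as part of a general defect.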